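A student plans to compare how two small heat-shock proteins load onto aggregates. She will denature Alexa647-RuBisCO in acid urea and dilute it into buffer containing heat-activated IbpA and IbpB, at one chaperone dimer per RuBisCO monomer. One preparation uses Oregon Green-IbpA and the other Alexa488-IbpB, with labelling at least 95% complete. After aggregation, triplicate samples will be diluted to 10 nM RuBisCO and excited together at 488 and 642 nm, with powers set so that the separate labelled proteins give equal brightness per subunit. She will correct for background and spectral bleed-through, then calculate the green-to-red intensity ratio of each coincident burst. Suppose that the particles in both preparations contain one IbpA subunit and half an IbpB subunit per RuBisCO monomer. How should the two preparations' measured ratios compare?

The labelled-IbpA preparation should give roughly twice the green-to-red ratio of the labelled-IbpB preparation, with nominal values of 1 and 0.5.

Green intensity follows the number of labelled chaperone subunits in a particle, and red intensity follows the number of RuBisCO monomers. Dividing one by the other removes particle size, and matching the brightness per subunit puts both preparations on the same scale. Incomplete labelling contributes an error of only about 5% at most.

Energy transfer deserves thought, because dyes in an aggregate can lie within a few nanometres of one another, close enough for Alexa647 to dim the green signal. To erase a twofold difference, however, it would have to quench IbpA much more strongly than IbpB. Oregon Green and Alexa488 have very similar emission spectra, and here they sit in particles with the same composition and acceptor density. Both should lose a similar fraction of their light, which cancels in the comparison. Transferred energy also adds some red signal, more so with labelled IbpA, but as a rough estimate even 50% transfer would only narrow the contrast from 2 to about 1.7.

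The individual ratios may therefore fall below their nominal values and should not be taken as exact subunit counts, but the comparison survives. The IbpA bursts should centre on a ratio about twice that of the IbpB bursts.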